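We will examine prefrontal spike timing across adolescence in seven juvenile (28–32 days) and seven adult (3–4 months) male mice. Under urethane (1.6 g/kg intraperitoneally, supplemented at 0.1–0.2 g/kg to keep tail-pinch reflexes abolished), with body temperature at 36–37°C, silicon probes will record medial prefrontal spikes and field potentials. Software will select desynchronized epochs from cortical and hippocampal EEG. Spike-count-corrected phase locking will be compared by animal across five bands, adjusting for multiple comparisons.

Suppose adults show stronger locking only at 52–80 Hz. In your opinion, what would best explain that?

The best explanation is adolescent maturation of fast inhibition in the prefrontal cortex, most plausibly involving parvalbumin-positive interneurons.

These cells and their reciprocal connections with pyramidal neurons continue to develop after the fourth postnatal week. Stronger, faster and more synchronous perisomatic inhibition narrows the window in which neurons can fire. At 52–80 Hz, a cycle lasts only about 12–19 milliseconds, so an improvement of a millisecond or two can appreciably tighten locking while making little difference to slower rhythms. That fits a change confined to this band.

Urethane could affect the two ages differently, and anaesthetic depth does influence gamma activity. To create this result, though, it would have to leave the groups in systematically different states during the analysed periods. Both are dosed to the same reflex endpoint and kept at the same temperature, and only desynchronized epochs are compared. This removes the main route by which depth would matter, namely unequal time spent in slow-wave activity. A substantial remaining difference in depth would also be expected to disturb locking to slower rhythms. Unequal anaesthesia is therefore an unlikely explanation.

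The analysis also accounts for spike counts and testing across five bands, and it correctly treats the animal as the replicate. I would report stronger prefrontal spike locking at 52–80 Hz in adult than juvenile males under urethane, with maturation of fast inhibitory circuits as the likely, though not directly tested, mechanism.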